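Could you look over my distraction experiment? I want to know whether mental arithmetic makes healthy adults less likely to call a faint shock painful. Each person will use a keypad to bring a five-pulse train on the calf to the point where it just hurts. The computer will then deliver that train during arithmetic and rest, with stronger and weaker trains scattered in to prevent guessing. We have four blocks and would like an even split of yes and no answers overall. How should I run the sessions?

Your settings will come from people who control and anticipate each shock, while your answers will come from people receiving shocks unpredictably among painful ones. The same current can hurt considerably more in the second situation. Even after aiming below threshold and cutting five pulses to three, you could find that around three quarters of test trials hurt when you expected only a few to. Plan a downward correction and check it.

1. Teach a scale on which −50 is no sensation, 0 is pain threshold and +50 is the worst imaginable pain.
2. Calibrate in the testing posture, with a neutral version of the task display.
3. Have each person adjust five pulses to −5 or lower. Use 0.5 ms pulses separated by 5 ms.
4. Keep that current. Start with one pulse for weak trials, seven for strong trials and no more than three for test trials.
5. Pilot the real task, with the computer mixing all trial types. This step matters most, because a few points of overshoot change many yes-or-no answers. Calculate the fraction of test ratings above zero for arithmetic and for rest, and aim for an average near 50%.
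6. If it is too high, try two pulses or a target of −10. Neither fix has been validated, so repeat the pilot. Lengthen the strong train if it stops hurting.
7. Recalibrate between blocks to follow drift, keeping test trains identical across conditions. This will not remove the bias. Log current, mean rating and fraction painful by block. Rising currents look like habituation, but if ratings also climb, suspect that people are turning the current up too far.
8. Estimate distraction from each person's difference between arithmetic and rest, since distance from 50% also reflects calibration.

The evidence is limited to conditioning with vibration cues in healthy young adults, and the cause is uncertain. Let your own pilot decide the size of the correction.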